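Anyone following the breakdown of S-nitrosoglutathione would assume that leftover ultraviolet absorbance means leftover compound. I would have too. Yet with a thiol and enough selenite, this nitric oxide donor can vanish in minutes, after which secondary products absorb at its wavelength. A finished reaction looks stalled.

My other reading was on frozen leaves, where the two photosystems are distinguished by their fluorescence. Photosystem II has a long emission tail running beneath the photosystem I band, which inflates estimates of energy passing between them. In both cases, a channel named after one substance collects signal from another.

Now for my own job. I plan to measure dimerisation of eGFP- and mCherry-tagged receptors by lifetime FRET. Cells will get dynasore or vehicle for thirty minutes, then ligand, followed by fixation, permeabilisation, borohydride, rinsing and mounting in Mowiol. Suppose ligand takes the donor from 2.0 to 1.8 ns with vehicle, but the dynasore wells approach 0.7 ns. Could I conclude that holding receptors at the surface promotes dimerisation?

I would be treating everything in my green channel as eGFP, although one group receives an extra compound. A detector pools whatever reaches it, so any newcomer's light gets credited to the intended source. Dynasore is my secondary product, and like the leaf's tail it would exaggerate transfer: I would calculate 65% FRET, against a plausible 10%.

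So I couldn't conclude that. Dynasore fluoresces in green and red, can survive all my processing, and spreads through the mountant. It can produce that entire lifetime drop. Treated donor-only cells won't reliably correct it, because its share of photons varies with expression and quenching.

The evidence is narrow, so I'll first mount cell-free, untransfected and donor-only samples with and without drug, and inspect raw counts in both channels. If drug light dominates, I'll report FRET as unmeasurable. I'll also measure acceptor anisotropy, which real transfer lowers and dynasore raises.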